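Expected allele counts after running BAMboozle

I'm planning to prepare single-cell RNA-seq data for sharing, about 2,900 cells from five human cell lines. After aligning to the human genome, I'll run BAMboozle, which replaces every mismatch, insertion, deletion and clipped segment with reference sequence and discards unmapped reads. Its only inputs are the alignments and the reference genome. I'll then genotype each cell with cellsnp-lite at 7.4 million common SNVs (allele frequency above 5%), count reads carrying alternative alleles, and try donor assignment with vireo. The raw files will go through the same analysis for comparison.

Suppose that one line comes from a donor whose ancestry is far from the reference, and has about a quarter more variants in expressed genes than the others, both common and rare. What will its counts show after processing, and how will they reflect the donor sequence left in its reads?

A falsely reassuring result would require donor sequence to survive somewhere the genotyping does not look. The obvious candidates are rare and private variants, which lie outside the 7.4 million common sites and are especially identifying.

For that to happen, removal would have to work better at listed sites than elsewhere. BAMboozle, however, never sees a variant list. It rewrites aligned reads to match the reference, so a private substitution is treated exactly like a common one. Insertions, deletions and clipped segments are also replaced, and reads too divergent to align are discarded. The common sites therefore provide a fair test of substitution removal, and a quarter more variants simply means more bases are rewritten.

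Allele counts also cannot see information outside the read sequence. Expression, splicing and coverage can retain indirect traces of genotype, including slightly poorer mapping in divergent regions such as HLA. This limits any claim of complete anonymity, but it does not leave donor alleles in the reads.

The divergent line should show more alternative-allele reads in the raw files, roughly a quarter more at comparable depth, and zero or essentially zero after processing, just like the other four. Covered sites will appear homozygous reference, and vireo should lose its ability to separate the donors, or have no informative sites to use. Those counts will accurately reflect the removal of donor-specific bases, both common and rare, with no larger hidden residue in this line.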